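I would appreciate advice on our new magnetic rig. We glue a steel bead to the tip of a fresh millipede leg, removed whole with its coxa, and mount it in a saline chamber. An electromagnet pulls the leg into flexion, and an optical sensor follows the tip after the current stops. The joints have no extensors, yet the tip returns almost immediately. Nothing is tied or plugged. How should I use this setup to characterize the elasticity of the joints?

First establish whether the sensor is following a joint spring at all. A narrow coxa can retain hemolymph without a plug. Your magnet would then pressurize the leg by flexing it, and that fluid would drive the return.

1. Examine the coxal opening and record successive pulses in order. Progressively slower returns may reflect leakage.
2. Cut away the coxa and repeat, adjusting the current to match the original bend angle. This is the key comparison. A return that suddenly takes seconds points to internal pressure.
3. Cut midway through the segments on either side of one joint. Reattach the bead to the outer wall, keeping glue off both openings and ensuring its weight does not oppose extension. Quick recovery now supports elasticity, while none suggests mainly hydraulics.
4. If recovery survives, divide the ventral membrane but preserve the dorsal hinge. Losing recovery implicates the membrane.

Local pressurization is inferred from sparse observations, and dissection can itself weaken joints. Check it by calibrating your rig for torque and testing several angles at controlled internal pressures.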